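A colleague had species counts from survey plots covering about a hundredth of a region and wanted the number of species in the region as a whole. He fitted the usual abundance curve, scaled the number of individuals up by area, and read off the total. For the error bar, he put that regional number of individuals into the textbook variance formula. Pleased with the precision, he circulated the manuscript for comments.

The error bar needs redoing. His standard error is almost exactly √(0.69α), where α is the logseries diversity parameter. Fisher's variance for a species count flattens out at α ln 2, so at regional size it gives much the same answer however little ground was surveyed. At his coverage, the real standard error is some three to five times larger even if the logseries is right. His supposed 95% interval would probably miss more often than it hit.

He should return to the s species and n individuals recorded in area a. Solving s = α ln(1 + n/α) and setting ω = aα/n gives the total for regional area A as S = α ln(1 + A/ω). With U = S − s, x = a/(a + ω) and X = A/(A + ω), he then needs:

Var(S) ≈ U + (U/α − X + x)²α/(s/α − x).

This adds chance variation in the unseen species to uncertainty in the fitted parameters. The manuscript should give S ± 1.96√Var(S) and say that it excludes model error, since a good fit in the plots cannot establish the logseries across the region.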